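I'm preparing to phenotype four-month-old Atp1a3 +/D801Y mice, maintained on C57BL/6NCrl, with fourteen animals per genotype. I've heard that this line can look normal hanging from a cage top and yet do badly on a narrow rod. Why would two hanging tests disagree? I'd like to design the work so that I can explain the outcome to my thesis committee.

Most people would first propose that the rod takes more strength, but falling from it doesn't establish weakness. Grip could be nearly normal, with coordination, trunk control or dystonia at fault. On the grid, mutants travel less and sometimes anchor their hind paws and tails, which probably prolongs their stay. A one-minute limit might also conceal poorer endurance.

The rod task taken as a whole is the likely source of the disagreement, and putting the same animals through both tests will settle that. Here is my plan.

1. Balance the test order and rest the mice in between.
2. Video the grid sessions, scoring movement, paw hooking and tail wrapping.
3. Reproduce the entire rod setup, since support, height and movement demands change together. Use a 3 mm metal rod, 36 inches long, between posts 24 inches above padding.
4. Run three trials capped at 60 seconds. Log falls, hindlimb lifts and travel, treating arrival at a post as success.

If mutants drop early only from the rod, report a motor deficit that grid time misses. Then probe endurance with a grid test lasting several minutes, and strength with a grip meter.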